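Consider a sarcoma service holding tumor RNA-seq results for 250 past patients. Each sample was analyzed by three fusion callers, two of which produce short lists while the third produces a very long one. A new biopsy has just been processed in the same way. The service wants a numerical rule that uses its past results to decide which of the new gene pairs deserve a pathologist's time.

Suppose that, in tumors lacking a given fusion, the callers falsely report it with probabilities a, b and c. If their errors are independent, the chance of at least one report is

P(any) = 1 − (1 − a)(1 − b)(1 − c).

This is never below the largest error rate. The worst caller thus sets a floor on the pooled frequency, however rare the real fusion is. The chance of at least two reports is

P(agreement) = ab + ac + bc − 2abc.

As a and b approach zero, P(any) approaches c, while P(agreement) approaches zero. Agreement must therefore come before counting.

Retain caller identities, require two votes in the new biopsy, and calculate

F = (past patients with at least two votes in one sample) / 250.

Reject pairs with F above 0.10, provided real drivers are considerably rarer, and exempt known pathogenic pairs. Each caller's own frequency shows whether it alone reports a pair often, in which case its vote should be discounted.

Callers can share errors, so inspect which ones produce each high F. Since this is an argument from a model, test it on confirmed cases, excluding each from its own table.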